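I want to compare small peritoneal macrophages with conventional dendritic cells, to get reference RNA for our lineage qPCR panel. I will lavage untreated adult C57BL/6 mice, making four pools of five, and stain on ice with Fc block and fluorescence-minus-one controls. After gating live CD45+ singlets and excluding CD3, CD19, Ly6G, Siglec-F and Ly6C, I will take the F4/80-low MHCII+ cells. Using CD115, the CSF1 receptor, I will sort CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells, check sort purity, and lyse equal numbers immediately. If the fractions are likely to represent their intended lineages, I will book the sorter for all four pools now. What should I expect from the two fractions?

F4/80-low MHCII+ cells in the peritoneum include both small macrophages and conventional dendritic cells, so much rests on your final split. CD11c alone would be unreliable, because some small peritoneal macrophages express it. Requiring the opposite CD115 pattern deals with that, as the CD11c+ CD115+ cells, where the lineages are hardest to distinguish, fall outside both gates. You give up some macrophages, but that is a sensible trade for reference RNA.

CD115 itself can be shed or internalized with warmth, enzymatic digestion or inflammation, which could move CD11c+ macrophages into the dendritic cell gate. Here the mice are untreated, lavage needs no digestion, and staining is on ice, so the main causes of receptor loss are absent. Your fluorescence-minus-one controls will help place the negative boundary, and immediate lysis leaves little opportunity for expression to drift after sorting.

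Other cells could also intrude, particularly the abundant peritoneal B cells, which carry MHCII. CD19 removes those, while your remaining exclusions remove T cells, neutrophils, eosinophils and Ly6C+ monocytes. Large peritoneal macrophages are F4/80-high and mostly MHCII-low, so they fail on two counts. As for yield, five mice should provide several million cells or more, and even a population at a few tenths of a percent would amount to thousands after sorting losses. That is enough for qPCR, although the smaller fraction will set your matched input.

I am fairly confident that the two fractions will represent their intended lineages. The CD115+ CD11c− cells should be predominantly small peritoneal macrophages, with higher Csf1r, Mafb and Retnla, while the CD115− CD11c+ cells should be predominantly conventional dendritic cells, with higher Zbtb46 and Flt3. The latter will probably include both major dendritic subsets, and the two fractions will share MHCII genes and some Irf4, all of which is compatible with a lineage reference. Go ahead and book the sorter for all four pools.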